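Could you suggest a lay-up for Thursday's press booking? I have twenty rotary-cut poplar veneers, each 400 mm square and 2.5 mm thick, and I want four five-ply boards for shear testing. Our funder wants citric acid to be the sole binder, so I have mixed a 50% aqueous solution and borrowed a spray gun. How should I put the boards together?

Most people would spray both mating surfaces, but that can make these boards split apart. Give every joint one sprayed surface and one untreated surface instead. For each board, put 21.4 g of solution (134 g/m²) on the upper side of four veneers and leave the fifth bare. After six hours at 60 °C, stack them sprayed side up, bare veneer last. Use 180 °C and staged pressure reaching 3 MPa, for 20 minutes altogether. The warning rests on qualitative evidence, which you can check by double-coating one spare board.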